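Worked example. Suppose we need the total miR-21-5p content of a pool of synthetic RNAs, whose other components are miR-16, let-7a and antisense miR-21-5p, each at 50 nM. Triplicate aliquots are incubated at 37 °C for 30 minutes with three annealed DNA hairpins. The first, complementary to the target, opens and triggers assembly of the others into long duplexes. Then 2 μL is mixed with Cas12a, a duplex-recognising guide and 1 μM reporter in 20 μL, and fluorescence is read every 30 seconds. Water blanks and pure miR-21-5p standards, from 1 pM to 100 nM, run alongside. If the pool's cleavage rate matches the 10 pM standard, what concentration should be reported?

My first instinct is to read 10 pM off the curve. The tenfold dilution into the Cas12a reaction applies to both standards and samples, so it cancels. But the calibration also assumes that the target is equally available in both, and the standards contain only free miR-21-5p.

What else is in the pool? I'm not much concerned by miR-16 or let-7a, because neither resembles the target enough to open the first hairpin efficiently. The antisense strand is different. At 50 nM it will capture miR-21-5p in a perfect 22-base-pair RNA duplex that is very stable at 37 °C. That duplex offers no toehold, and a DNA hairpin will displace very little of it in 30 minutes. The standards suffer no such loss, so this error doesn't cancel.

How large could it be? If the pool really held 10 pM in total, antisense would be in 5,000-fold excess and I'd expect essentially a blank signal. A rate matching 10 pM could instead reflect a tiny free surplus once about 50 nM of target has saturated the antisense, or slight leakage from a large bound population. Antisense might also generate some signal itself by opening a downstream hairpin that carries target-like sequence. Water blanks distinguish none of these. The total could thus be thousands of times the reading, but I can't simply add 50 nM, because I don't know that the antisense is saturated.

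I would not report 10 pM as the total. I'd report a signal equivalent to 10 pM free miR-21-5p, with total content undetermined. To measure it, I'd use a method that separates the strands, such as denaturing LC-MS or a denaturing gel with a strand-specific probe, calibrated in the same 50 nM RNA background and including a target-free pool. Heating and cooling alone would just let the strands reanneal.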